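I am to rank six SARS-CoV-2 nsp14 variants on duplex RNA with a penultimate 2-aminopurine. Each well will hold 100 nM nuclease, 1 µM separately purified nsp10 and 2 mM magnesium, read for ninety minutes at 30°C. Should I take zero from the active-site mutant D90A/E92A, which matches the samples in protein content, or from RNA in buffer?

The first option is attractive, but it gives a sample the value zero because of how it was designed. Disabling a catalyst can leave a little activity, and a slow reaction keeps accumulating product long after a fast one has finished. A hypothetical mutant with 5% activity converts about half its substrate in five times the period that wild type needs to reach 95%.

My read is long and my enzyme plentiful. If D90A/E92A works at all, subtracting it would make weak variants look dead and weaker ones negative.

Does it work? Labs disagree, for unknown reasons. With nsp10 and this reporter it can lag and then climb slowly, yet it can show nothing by FRET or on gels, even with ample enzyme. I have to measure my own preparation.

So RNA in buffer will be zero, and D90A/E92A becomes a seventh variant, ranked by lag and subsequent slope per unit enzyme. I'll pilot it well beyond the wild-type plateau and check the same stock on a gel. Before blaming any rise on stray RNase, I'll run nsp10 alone, each variant alone and each mixture at matched concentrations. Comparable activity from one component would suggest contamination. Activity only on mixing would support catalysis by the mutant, although it wouldn't exclude wild-type carryover.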